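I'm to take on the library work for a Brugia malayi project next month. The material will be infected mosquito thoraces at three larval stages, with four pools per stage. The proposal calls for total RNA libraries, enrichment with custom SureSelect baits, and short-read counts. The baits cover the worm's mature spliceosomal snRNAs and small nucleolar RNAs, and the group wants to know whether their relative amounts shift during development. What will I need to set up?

The first thing to settle is the input. For B. malayi mRNA in mosquitoes I would normally select poly(A) RNA, because coding-sequence capture from total RNA drags rRNA along and takes something like two to six times more reads. Labs see different results there, so I would check with a small pilot capture.

But this panel is for mature snRNAs and snoRNAs, which have no poly(A) tails. They would wash off the oligo(dT) beads along with the rRNA. Whatever tailed precursors or decay intermediates remained would not represent the mature molecules. Total RNA is therefore right, and the work is routine.

1. I'll extract with a protocol that retains RNAs under 200 nucleotides, since many of these targets are that short. Then I'll treat with DNase and check quantity and integrity.
2. I'll build the libraries with a kit suited to short, structured RNAs, and choose cleanups that keep small inserts. Each batch will include all three stages.
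3. I'll hybridize every library under the same conditions, following the panel's instructions.
4. I'll align to a combined mosquito and worm reference. Several snRNA genes occur in multiple copies, so I'll keep multimappers and count indistinguishable copies as one family.
5. I'll set the depth from the usual shallow quality-control run, dividing the target counts I need by the share of all reads that land on my targets. Coding fractions from mRNA panels have no bearing on this calculation.
6. I'll subsample the full data to see that the number of detected targets flattens out, then normalize the counts and compare stages with pools as replicates.

The proposal can stand as written, so I'll order reagents for twelve total RNA libraries.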